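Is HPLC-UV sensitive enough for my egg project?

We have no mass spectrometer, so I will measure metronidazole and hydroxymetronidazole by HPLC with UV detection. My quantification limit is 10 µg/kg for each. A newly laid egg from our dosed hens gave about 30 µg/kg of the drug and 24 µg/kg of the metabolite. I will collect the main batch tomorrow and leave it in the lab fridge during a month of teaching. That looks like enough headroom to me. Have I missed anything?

Homogenise tomorrow's eggs straight away, assay a portion, and freeze the rest in single-use tubes at −20 °C. Both analytes will last the month there, and you will keep your headroom.

In the fridge, expect to lose somewhat more than half of the drug and around three quarters of the metabolite. That happens inside the sample, so it affects UV detection just as it does mass spectrometry. A spike added on extraction day will not expose it.

For a month at 4 °C, your planning figures are 30 × 0.40 = 12 µg/kg and 24 × 0.25 = 6 µg/kg. One is marginal and the other is unquantifiable. If you are stuck with the fridge, validate a solid-phase cleanup with concentration and calibrate in egg matrix from about 3 to 40 µg/kg.

The loss rates are not well established, so do not back-calculate results with them. Rerun a few stored tubes against new standards after a week or two, and take stored divided by initial as your own retained fraction. Include storage time and temperature in your write-up.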